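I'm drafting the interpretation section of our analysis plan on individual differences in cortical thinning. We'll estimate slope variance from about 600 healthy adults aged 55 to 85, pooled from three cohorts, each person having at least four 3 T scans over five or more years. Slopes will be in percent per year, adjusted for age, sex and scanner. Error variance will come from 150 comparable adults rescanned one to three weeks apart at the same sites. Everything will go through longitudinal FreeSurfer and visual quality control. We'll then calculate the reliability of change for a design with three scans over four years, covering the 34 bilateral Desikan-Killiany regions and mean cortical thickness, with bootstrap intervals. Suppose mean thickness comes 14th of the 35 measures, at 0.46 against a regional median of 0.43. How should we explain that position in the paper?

A reliability of 0.46 against 0.43 makes mean thickness look like a typical region. With scans at zero, two and four years, slope error variance is the single-scan error variance divided by eight, and your figures imply ratios of true slope variance to slope error variance of about 0.85 and 0.75. That gap could easily fall within the bootstrap uncertainty. What needs explaining is why averaging the whole cortex buys so little.

Each region's error has a local part, such as a misplaced surface, and a part shared across the scan, arising from motion, hydration or image contrast. Averaging removes much of the first and keeps the second. True thinning behaves the same way, since local differences between people partly cancel while cortex-wide differences remain. The mean therefore gains only if true change is more widely shared across regions than error is. It can be measured very precisely and still separate people only moderately well.

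The participants matter too. Adults who stay healthy, return for four scans and pass quality control probably include few with rapid, widespread thinning. That could reduce the very variation the mean depends on. However, losing people with early disease would also narrow temporal lobe slopes, so the effect on rank is unclear, and I would treat it as a limit on generalization.

Percent units cannot explain much, because rescaling affects both variances alike. Scanner adjustment should remove most site differences, and rescanning comparable adults at the same sites weeks apart captures session noise with negligible true thinning. Age adjustment does remove some shared slope variance, but that is appropriate for comparing people of the same age.

I would write that mean thickness had reliability similar to a typical region, probably because averaging reduces true slope variance along with error, while leaving scan-wide error intact. I am confident in that logic, but the rank alone cannot show which contribution dominates, so report slope variance and error variance separately for all 35 measures and let those determine the final wording.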